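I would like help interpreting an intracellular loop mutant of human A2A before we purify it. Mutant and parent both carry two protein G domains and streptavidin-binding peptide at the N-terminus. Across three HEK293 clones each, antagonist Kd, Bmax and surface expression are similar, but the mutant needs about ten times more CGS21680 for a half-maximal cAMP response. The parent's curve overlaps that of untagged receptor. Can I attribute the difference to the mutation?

Yes, you can. The cassette would be a suspect on the A2A C-terminus, where it can reduce potency about 20-fold with normal antagonist affinity, despite the long tail. Yours is on the short N-terminus, which tolerates it, and your parent line behaves like untagged receptor. Report EC50(mutant)/EC50(parent), with its variation across clones and the maximum responses, as the effect of the mutation. Describe weaker Gs coupling as a possible mechanism, since cAMP does not measure it directly. Then purify both receptors side by side using your existing constructs.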